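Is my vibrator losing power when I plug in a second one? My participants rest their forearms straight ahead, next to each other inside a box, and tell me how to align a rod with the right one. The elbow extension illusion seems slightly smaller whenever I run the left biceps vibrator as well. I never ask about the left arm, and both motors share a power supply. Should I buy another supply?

You would expect this even with perfect motors. When forearms are parallel, the brain seems to compare their spindle signals, whichever one you ask about. Vibrating both typically costs around a fifth of the illusion, or 2–3°.

Before buying anything, point the left forearm about 90° outward at the same elevation. Compare left vibration on and off in both arrangements, always vibrating the right and letting baselines recover between trials. If the gap nearly closes with the arm turned out, that points to perception, since a weak supply would affect both arrangements.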